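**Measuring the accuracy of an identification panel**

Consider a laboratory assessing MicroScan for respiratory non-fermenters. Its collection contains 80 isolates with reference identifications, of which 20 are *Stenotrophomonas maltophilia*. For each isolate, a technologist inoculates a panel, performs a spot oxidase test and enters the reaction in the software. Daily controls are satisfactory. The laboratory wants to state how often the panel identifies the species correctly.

A simple count of matches may charge the panel with errors made by the oxidase reagent. Some products read *S. maltophilia* as positive where others read it as negative, and that single entry can alter the biotype enough to name a different non-fermenter. Strongly positive and plainly negative controls do not test such borderline behavior.

The cost follows a simple rule:

Accuracy lost = species' share of collection × its oxidase-driven misidentification rate.

With a quarter of the collection at risk, a hypothetical rate of one in four would remove about six percentage points.

The main safeguard comes before the assessment. Obtain products from two manufacturers and test both on *Pseudomonas aeruginosa*, *Escherichia coli* and several confirmed *S. maltophilia*, preferably at least ten from outside the collection. Use the same overnight blood agar culture for both, reading each at its specified time. Select the product that reads *S. maltophilia* as negative without missing positive controls, and retain a discordant isolate for lot checks.

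Specify beforehand that the better-verified product supplies the entry whenever readings conflict. Record both, and never derive an entry from the reference name. Where a product prone to unexpected positives must be used, confirm all its positives with the other to preserve blinding. Repetition with one product cannot uncover its bias. A positive confirmed by both stands, because some strains are oxidase positive.

Investigate each misidentified non-fermenter with the second product before repeating its panel. Recalculate the biotype, changing only the oxidase reading. Recovery of the reference species at a probability of 85% or more implicates the oxidase step.

Finally, state the products, lots, initial accuracy and accuracy after retesting, distinguishing reagent-driven errors from those of the panel.

These precautions are not a validated protocol. Supporting evidence is slight, concerns only this species and does not establish a cause, so each laboratory should measure disagreement between its own products.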